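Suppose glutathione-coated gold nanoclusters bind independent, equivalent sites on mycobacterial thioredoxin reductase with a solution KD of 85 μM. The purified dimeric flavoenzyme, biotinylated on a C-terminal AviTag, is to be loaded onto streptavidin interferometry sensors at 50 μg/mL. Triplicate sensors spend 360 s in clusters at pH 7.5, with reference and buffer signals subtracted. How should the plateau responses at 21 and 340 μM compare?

For independent, equivalent sites, the plateau response is proportional to occupancy, so R = Rmax × C/(KD + C). At 21 μM, occupancy is 21/106, or about 0.20. At 340 μM, it is 340/425, or 0.80. With equal enzyme loading, the higher concentration should therefore give about four times the response.

Using the solution KD assumes that the enzyme on the sensor is still properly folded, so could the biotinylated tag have disrupted it? To change the ratio, the tag would have to alter the affinity of the sites or expose new ones. That is unlikely here. An AviTag is a peptide of only 15 residues, biotinylated at a single lysine and added at the end of the chain, where such extensions are usually tolerated. Mammalian thioredoxin reductase does have a catalytic C-terminal tail, but the mycobacterial enzyme has its redox cysteines within the NADPH-binding domain. The purified protein is also a flavin-containing dimer, and both cofactor binding and dimerization depend on the native fold. Even if a fraction of the molecules could not bind, that would lower Rmax equally at both concentrations and cancel from the ratio.

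The simple prediction holds. The plateaus should be about 20% and 80% of Rmax, so the roughly sixteenfold increase from 21 to 340 μM gives a fourfold increase in response.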